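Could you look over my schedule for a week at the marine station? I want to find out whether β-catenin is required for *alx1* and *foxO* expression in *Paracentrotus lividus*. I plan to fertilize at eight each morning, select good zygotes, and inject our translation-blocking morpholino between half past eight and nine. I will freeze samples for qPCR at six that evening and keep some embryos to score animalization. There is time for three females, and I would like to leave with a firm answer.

Move your main injection session ahead of fertilization. By half past eight, your zygotes will already have made enough β-catenin to activate both genes, and the morpholino will leave it in place. Roughly 20 minutes of translation suffices, so your schedule could make two dependent genes appear independent.

For each female, I would do this:

1. Inject a set of unfertilized eggs, then fertilize them along with their untreated siblings at eight.
2. Inject some of those siblings at half past eight, and keep the rest as controls.
3. Freeze samples at late blastula and mesenchyme blastula, around six and eleven that evening. Stage by the controls, as station temperatures may differ.
4. Assay *alx1* and *foxO*, with *foxA* and *gcm* to confirm knockdown. The latter pair should drop more than twofold in both injected sets.
5. Fix spare embryos for *tbr* staining to catch patterning defects.

Expect your targets to vanish after egg injection but stay within about twofold of controls after zygote injection. That second prediction is extrapolated from sparse photorelease data, and step 2 tests it. Both sets should be animalized, so scoring morphology cannot settle your question.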